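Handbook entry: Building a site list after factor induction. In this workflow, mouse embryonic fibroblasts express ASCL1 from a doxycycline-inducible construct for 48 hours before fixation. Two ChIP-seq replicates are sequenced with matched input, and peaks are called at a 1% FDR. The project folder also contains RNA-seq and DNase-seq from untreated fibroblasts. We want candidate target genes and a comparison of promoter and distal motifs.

ASCL1 is a pioneer factor, able to bind sites that are closed in fibroblasts. For proteins that depend on open chromatin, peaks outside DNase-sensitive regions largely fail validation and should be removed. That reasoning does not hold here, since binding to previously closed DNA is expected. Use the standard analysis.

1. Remove blacklisted regions and other routine artifacts, because these appear regardless of the protein studied.

2. Keep all significant peaks that reproduce between replicates, whatever their accessibility. Requiring overlap with the untreated map would delete many of the sites that matter most.

3. Assign peaks to nearby genes, treating these as candidates because proximity does not prove regulation.

4. Search for motifs separately in peaks centered within 500 bp of a transcription start site and in the rest, since preferences may differ. Look for E-boxes near summits as a sign of direct binding.

5. Confirm a random selection by qPCR in two fresh ChIPs, as for any new dataset. Count twofold enrichment over the mean of two negative regions, after input normalization, as bound.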